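A reaction pushed past its optimum can spend its starting material on the wrong product. Polymer chemists meet this when joining acetoacetate-bearing chains with 1,3-diaminopropane. Too much linker gives a material that softens at a lower temperature, probably because singly attached linkers curl into rings. Sites have reacted, but not usefully.

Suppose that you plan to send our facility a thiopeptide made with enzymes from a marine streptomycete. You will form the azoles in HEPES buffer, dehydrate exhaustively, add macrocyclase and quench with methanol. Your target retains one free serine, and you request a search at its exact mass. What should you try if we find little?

Exhaustive dehydration, like surplus linker, may consume a site that you needed. Your sample could be rich in a lighter macrocycle while our report suggests a failed reaction.

We suspect this because in lactazole synthesis, preformed azoles leave all five free serines open to dehydration. Withholding macrocyclase until the end gives a product 18 Da light, whereas adding it alongside the dehydratase after the azoles gives one 18 Da heavy. Starting everything together gives the native compound. The adjustment is therefore timing, where the polymer needed a different ratio. Ask us to search one water either side of your target, 9.005 m/z for doubly charged ions. Since your pathway may differ, submit all three schedules for comparison and MS/MS.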